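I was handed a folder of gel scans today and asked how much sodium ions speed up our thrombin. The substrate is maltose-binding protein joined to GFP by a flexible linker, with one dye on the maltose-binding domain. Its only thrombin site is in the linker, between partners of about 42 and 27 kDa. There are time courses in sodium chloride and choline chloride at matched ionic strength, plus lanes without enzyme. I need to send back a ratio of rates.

Could a cut molecule still be counted as whole? I would worry about that if the enzyme nibbled a tail, as SPRTN does to H1 with short blunt DNA. An internal dye then stays on something almost full-sized, and I would need to label the tail tip and find the little peptide.

Here the only site lies between two large domains. Cutting moves the dye from about 69 kDa to about 42 kDa, which an ordinary gel separates easily. The label is fine where it is, and I can use these scans.

I will subtract background, divide each full-length intensity by its starting value, and make sure that the 42 kDa band grows correspondingly while the enzyme-free lanes hold steady. Then I will fit F(t) = P + (1 − P)exp(−kt), with P as the plateau, and calculate the initial rate k(1 − P) for each salt. I will send back the sodium rate divided by the choline rate, together with the buffer conditions.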